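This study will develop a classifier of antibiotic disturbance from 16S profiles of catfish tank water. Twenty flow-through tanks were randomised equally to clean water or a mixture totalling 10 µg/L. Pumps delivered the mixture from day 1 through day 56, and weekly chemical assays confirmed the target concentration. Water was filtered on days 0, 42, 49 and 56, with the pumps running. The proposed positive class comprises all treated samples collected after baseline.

Labels will follow treatment assignment as proposed. Such labels can mislead when water is collected after dosing stops, because its shift may fade within a week, or early in a low-dose exposure, when the shift may need two weeks to emerge. Here, every positive sample was collected during verified exposure that had already lasted at least six weeks. Neither circumstance applies, and no washout or uncertain class is needed.

Treated samples from days 42, 49 and 56 will be coded disturbed. All baseline and control samples will be coded undisturbed. Reads will be subsampled to a common depth. The treatment effect will be reported for each date using PERMANOVA on Bray–Curtis dissimilarities, with whole tanks permuted and R² given beside p.

A regularised logistic regression will be evaluated by five-fold cross-validation, holding out two treated and two control tanks each time. All samples from a tank will stay together, and feature selection will use training folds only. Sensitivity and specificity will be reported as applying to sustained, ongoing exposure.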